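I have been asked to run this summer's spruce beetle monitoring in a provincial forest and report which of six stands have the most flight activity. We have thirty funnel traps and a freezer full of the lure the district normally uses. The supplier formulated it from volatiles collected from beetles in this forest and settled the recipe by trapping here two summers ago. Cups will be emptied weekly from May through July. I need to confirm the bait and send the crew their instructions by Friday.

First I should check whose beetles this lure was built to imitate. They were ours: the recipe came from what beetles in this forest emit, and it was checked in traps here.

I would worry if it had been developed on another population. Spruce beetle pheromones vary geographically, and even a product sold for the right region can catch a small fraction of what a locally matched blend would. In that case I would get local emission profiles, make blends to match, and compare them with the commercial product, including a version without the classic component, frontalin. That mismatch is absent here, so another round of lure development would only cost us a season. I will use what is in the freezer.

The crew will hang five traps per stand, at least 15 m apart, all with the same bait and replacement schedule. We will identify the catch to species so that other Dendroctonus do not inflate it. I will compare stands by spruce beetles per trap over the same collection dates.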